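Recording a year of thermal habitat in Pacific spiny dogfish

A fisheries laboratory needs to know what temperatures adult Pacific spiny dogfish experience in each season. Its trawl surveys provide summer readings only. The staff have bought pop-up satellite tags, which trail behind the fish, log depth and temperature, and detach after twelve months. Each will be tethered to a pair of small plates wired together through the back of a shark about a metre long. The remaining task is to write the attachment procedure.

The usual approach is to put both wires in muscle near the rear of the first dorsal fin, but this thin tissue makes a poor long-term anchor. In the closely related spurdog, wires slowly work through it, presumably under drag, and the whole mount can be lost after six to seven months. For an annual record, seat the leading wire in the cartilage at the base of the fin spine.

1. Dissect a dead specimen of the same species and similar size. Locate the cartilage and establish its clearance from the vertebral column, since no standard insertion depth exists.
2. Prepare two plastic plates of about 45 × 10 × 2 mm, 3 mm silicone pads, 0.8 mm stainless steel wire and a harness of 1 mm braided nylon.
3. Lay the plates on their pads, one on either side below the first dorsal fin. Bring them forward until the leading holes overlie the base of the spine. This position matters most.
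4. Drive a hollow needle from flank to flank through the cartilage where the spine begins. Expect more resistance than muscle gives. Keep out of the hard spine and the vertebrae beneath.
5. Insert a second needle parallel to the first, one hole spacing back, through the muscle under the fin.
6. Pull the wires through and fasten the plates.
7. Adjust the harness loop so that the tag clears the fin without extra slack that could snag.

Support for this placement is modest and confined to pregnant spurdog. It is untested in Pacific spiny dogfish, in smaller animals and beyond a year, so treat the first season as a pilot. Assign a cause to each short record, retrieve tags where possible and examine recaptured fish for wire movement. A tag that floats up early carrying its harness and plates indicates that the tissue probably gave way.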